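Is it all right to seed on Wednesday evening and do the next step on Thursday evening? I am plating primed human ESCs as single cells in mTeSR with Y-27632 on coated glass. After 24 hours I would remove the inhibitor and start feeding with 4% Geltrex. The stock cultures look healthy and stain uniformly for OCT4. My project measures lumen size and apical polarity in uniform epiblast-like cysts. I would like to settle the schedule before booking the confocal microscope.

Keep your schedule, and add the Geltrex on Thursday evening.

A day's wait causes trouble when someone wants primordial germ cell-like cells from a matrix overlay without added BMP4. They need the overlay about two hours after seeding, with the ROCK inhibitor still present, to obtain irregular cysts of mixed lineages. You are measuring uniform epiblast-like cysts, which the later overlay suits. Moving it forward would encourage the mixed structures you would have to exclude.

1. Coat the glass with 1% Geltrex for at least an hour at 37°C.
2. On Wednesday, seed single cells in mTeSR with 10 µM Y-27632. A reasonable starting density is 30,000 cells/cm². Record the time and incubate at 37°C.
3. On Thursday, mix Geltrex into cold mTeSR to 4% (v/v), leaving out Y-27632. Keep the stock on ice so that it does not gel before mixing.
4. At 24 hours after seeding, gently replace the plating medium with this mixture.
5. Feed daily with fresh medium containing 4% Geltrex.
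6. Fix spare wells on successive days to find when lumens are open and the epithelium is still columnar, and use that age for your measurements.
7. Stain for nuclei, an apical marker such as ezrin, and NANOG. Collect stacks through whole cysts so that an off-centre section does not understate lumen size.

A later overlay can also produce squamous amniotic tissue, so do not assume that every hollow structure is epiblast-like. Stain a parallel well for ISL1, which marks amnion-like cells, and decide on your inclusion criteria before measuring. Columnar, NANOG-positive cysts are the ones you want. Your first plate will show how many of these your line provides, and therefore how much microscope time to book.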